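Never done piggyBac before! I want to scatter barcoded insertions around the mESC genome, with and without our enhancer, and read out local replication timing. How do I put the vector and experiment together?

I'd borrow the TRIP (thousands of reporters integrated in parallel) design, mapping each barcode once and then counting it in early and late fractions. Between the piggyBac terminal repeats, put your enhancer flanked by FRT sites, with a random 16 to 20 bp barcode near one end. Flp then gives you the enhancer-free control at identical positions. Leave out insulators. Aim for over 100,000 bacterial transformants.

If you want a marker inside, use human PGK driving a short transcript with a polyA signal, which rarely shifts timing. Verify the species by sequence, because mouse PGK, like CAG, can advance a late locus by itself. Your enhancer may boost marker transcription, so go marker-free if you need its effect independent of that.

Transfect a million cells with roughly 2 µg of transposon, 0.5 µg of transposase plasmid and a little GFP plasmid. Sort green cells, seed pools of a few hundred founders, and grow for two weeks to lose free plasmid. Check copy number by qPCR, aiming for a few per cell, and map barcodes by inverse PCR.

Split each pool for Flp or mock treatment, enrich for transfected cells and confirm excision. Pulse with 100 µM BrdU for two hours, sort early and late S, immunoprecipitate, and sequence barcode amplicons. Collect a few hundred cells per founder per fraction, in duplicate, and compare log2 early/late ratios.

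Separate enhancer and neutral-insert libraries are simpler if excision is inefficient, but need more insertions because positions differ. Pilot one pool first, because piggyBac favours active, early chromatin, and your informative late insertions will be a minority.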